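A measure fed by two traits can pass off one as the other. That connects both things I've been reading.

In brain white matter, regions where fibres fan out tend also to have less myelin. Relate MRI signal to fanning alone, and the myelin effect comes along, pointing confidently to the wrong tissue change.

In wheat, a leaf's lower face can look wetter than its upper face by infrared reflectance. It is the same leaf, so the index is probably picking up structure or composition along with water.

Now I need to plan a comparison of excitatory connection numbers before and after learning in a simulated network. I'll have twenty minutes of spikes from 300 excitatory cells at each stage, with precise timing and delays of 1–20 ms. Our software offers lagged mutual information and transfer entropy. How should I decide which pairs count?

Both scores have their own counterpart of myelin or leaf structure: they grow when a spike foretells silence. High-scoring anticorrelated pairs can be common even among excitatory cells, and are mostly unconnected. If learning makes cells take turns, I could mistake that for new synapses.

I should count only positively correlated pairs. But unlike a leaf's face, the sign depends on when I look, and with these delays a real synapse can be negative at the wrong lag. So I'll scan lags in roughly 1 ms bins, take the sign at each pair's cross-correlation peak, and only then discard negatives. Since this pairing of steps is untested, I'll check in separate simulations whether it recovers more connections at 80% precision.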